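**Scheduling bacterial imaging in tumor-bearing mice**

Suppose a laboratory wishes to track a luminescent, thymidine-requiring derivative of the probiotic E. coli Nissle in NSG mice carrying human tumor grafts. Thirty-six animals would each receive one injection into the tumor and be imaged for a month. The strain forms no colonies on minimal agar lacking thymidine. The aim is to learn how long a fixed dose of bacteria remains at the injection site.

A nutritional requirement on agar does not establish that the dose stays fixed in an animal. An auxotroph can expand in an immunodeficient host with its requirement intact, probably by using nutrients from the host. This is known for the Toxoplasma uracil auxotroph OMP, of which 10^6 intraperitoneal tachyzoites kill C57BL/6-background Rag1−/− mice within two to three weeks.

The imaging project should therefore begin small. Inject about four tumor-bearing NSG mice exactly as planned, and give the same dose at a matching site to four wild-type controls. Apply humane endpoints and continue past day 21 to the end of the month, since a healthy first week settles little. Count bacteria in the tumors and organs of any sick mouse. Because the analysis assumes no replication, count them in an additional day 12 group too. Wash the isolates and culture them with and without thymidine.

Thymidine-independent growth requires a replacement stock. Sickness or increasing numbers of still-dependent bacteria requires a different strain or dose, piloted in turn. With healthy mice and no increase, the laboratory should start the full imaging series.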